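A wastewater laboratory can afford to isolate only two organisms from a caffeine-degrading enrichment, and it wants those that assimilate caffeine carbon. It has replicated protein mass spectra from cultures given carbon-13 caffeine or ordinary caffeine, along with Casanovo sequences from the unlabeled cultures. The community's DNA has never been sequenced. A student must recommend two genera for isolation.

**1. Most people would search every prediction, then rank genera by labeled peptides. How could that misdirect the isolation work?**

Incorrect variants of identical mass can outscore real peptides and still pass decoy filtering. Their label is credited to another genus or to none, so a true consumer slips down the ranking. Discarding bad hits cannot return its missing evidence.

**2. How should the student produce the shortlist?**

She should restrict the pooled predictions to scores above 0.99 before searching, since eliminating competitors can add more correct peptides than it removes. She then searches without cleavage at a 1% false discovery rate, quantifies labeling and assigns lowest common ancestors, equating leucine with isoleucine. Each candidate genus needs three replicated peptides.

**3. What should she verify before the laboratory commits?**

The cutoff may not suit every community, so she should search afresh at several values. The best gives the most labeled peptides that recur in two or more samples and match plausible reference organisms. She should rank genera from that search, remembering that a rare degrader could remain invisible.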